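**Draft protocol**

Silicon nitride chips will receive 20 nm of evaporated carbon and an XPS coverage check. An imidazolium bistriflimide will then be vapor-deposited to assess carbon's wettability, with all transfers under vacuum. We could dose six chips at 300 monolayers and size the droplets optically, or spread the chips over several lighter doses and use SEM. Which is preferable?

**Comments**

Moisture uptake is the usual concern, but vacuum transfer covers that.

The weak point is a deposited film that meets liquid after its last inspection. Loosely bound material can travel when wetted: rinsing printed gene-delivery spots can contaminate their neighbours, possibly by carrying vector over. Here, displaced carbon would let nitride's wetting be credited to carbon on all six chips.

Choose the second option. Ionic liquids can lift evaporated carbon that has passed XPS, and on ITO, 20 nm opens by roughly 200 monolayers, sometimes 100. Nitride needs its own test.

1. Dose five chips at 25, 50, 100, 150 and 200 monolayers, leaving one undosed.
2. Inspect between droplets for holes and retracted film.
3. Check suspect patches by AFM for 20 nm steps.
4. Interpret wetting only below the first damaging dose.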